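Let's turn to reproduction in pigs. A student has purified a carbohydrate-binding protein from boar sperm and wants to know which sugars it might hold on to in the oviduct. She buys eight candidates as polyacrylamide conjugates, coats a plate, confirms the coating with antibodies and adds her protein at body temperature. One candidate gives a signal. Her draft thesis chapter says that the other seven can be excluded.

Notice that all seven negatives share one carrier. Her antibodies found those sugars, but her protein may need them spaced or exposed differently, and a real ligand could look completely blank.

She should put each candidate on the plate twice, once on albumin and once on polyacrylamide, and subtract each sugar-free carrier's reading. She should run this warm and at 4°C, then check cells expressing the relevant glycosyltransferases against empty-vector cells. Specific, repeatable binding on either carrier counts. She can write "no detectable binding" only when both fail at both temperatures, her controls work and the cells agree.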